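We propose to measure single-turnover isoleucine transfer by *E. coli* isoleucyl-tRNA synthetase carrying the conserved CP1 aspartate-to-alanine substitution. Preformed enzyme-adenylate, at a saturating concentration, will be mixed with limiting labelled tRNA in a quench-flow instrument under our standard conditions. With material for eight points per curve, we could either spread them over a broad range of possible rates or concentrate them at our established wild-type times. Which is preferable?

Most reviewers would ask whether tRNA binding limits the observed rate, but your saturating enzyme concentration answers that.

A subtler issue is borrowing kinetics from an intact protein for one with a function disabled. That fails when the alteration also reaches the step being timed. In the *Streptomyces griseus* enzyme, this editing mutation slows transfer about threefold, so wild-type sampling ends too early.

You, however, are timing a single turnover of the *E. coli* enzyme, exactly the case in which transfer is known to be preserved. That mutant slows only under multiple turnover, which your limiting tRNA excludes. Take the second option: use the established wild-type times, where the points will be most informative, and fit the usual single exponential.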